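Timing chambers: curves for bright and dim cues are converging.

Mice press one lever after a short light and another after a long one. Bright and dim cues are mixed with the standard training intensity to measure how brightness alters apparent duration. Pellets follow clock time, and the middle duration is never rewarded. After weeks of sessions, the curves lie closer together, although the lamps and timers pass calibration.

Withholding pellets at the middle duration seems neutral, but errors elsewhere remain lopsided, so mice profit from canceling the illusion.

Instead, fit all psychometric curves jointly, with midpoints P_c + D. Here D is a shared lever bias and P_c is each intensity's perceptual shift, zero for the standard. Using informative priors, update after each trial. Reward "long" above the middle duration plus estimated P_c, and "short" below, excluding D.

Restart with fresh mice, because learned compensation would pass for perception. Validation is sparse, so check recovery in simulated learners first.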